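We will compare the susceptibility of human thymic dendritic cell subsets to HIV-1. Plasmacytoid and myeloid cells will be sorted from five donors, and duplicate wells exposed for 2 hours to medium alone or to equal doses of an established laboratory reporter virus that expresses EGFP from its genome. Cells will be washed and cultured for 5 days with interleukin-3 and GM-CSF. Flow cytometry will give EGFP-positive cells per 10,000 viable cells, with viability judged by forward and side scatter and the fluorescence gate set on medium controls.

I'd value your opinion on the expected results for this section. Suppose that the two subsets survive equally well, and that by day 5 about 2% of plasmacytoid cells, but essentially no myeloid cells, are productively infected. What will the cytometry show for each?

The readout depends on EGFP marking cells that express the viral genome. Dendritic cells take up material readily, so it is reasonable to ask whether fluorescent protein in the inoculum could make uninfected cells score positive, especially since medium controls would not reveal this.

For that to matter, cells would have to acquire enough protein in 2 hours to remain above the gate 5 days later. Here EGFP is expressed from the genome, and the particles are not designed to carry it as a structural tag, so any carry-over should be small. Washing removes most of it, and internalised protein is quenched in acidic endosomes and degraded over hours to a day or two. Productively infected cells, by contrast, keep making EGFP and become bright. Carry-over is therefore too weak and short-lived to alter the day 5 counts. Since the subsets survive equally well, expressing results per viable cell also gives a fair comparison.

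The exposed plasmacytoid cultures should show a small, distinct EGFP-positive population of about 200 per 10,000 viable cells. Counting error alone would be roughly ±14 cells (one standard deviation) per 10,000 acquired, and donors will probably vary more than that. Exposed myeloid cultures should look like their medium controls, with zero to a few background events depending on the gate. The cytometry will show productive infection in the plasmacytoid subset and none detectable in the myeloid subset.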